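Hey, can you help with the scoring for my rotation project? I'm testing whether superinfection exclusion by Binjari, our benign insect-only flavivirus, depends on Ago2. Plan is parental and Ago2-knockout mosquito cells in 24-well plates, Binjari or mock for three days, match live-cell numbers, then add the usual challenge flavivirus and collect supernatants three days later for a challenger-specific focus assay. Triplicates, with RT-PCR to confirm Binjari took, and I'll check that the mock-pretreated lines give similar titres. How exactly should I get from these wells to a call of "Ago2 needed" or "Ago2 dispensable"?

The natural score is exclusion within each line, meaning mean log10 challenger titre after mock minus that after Binjari. Subtracting knockout exclusion from parental exclusion then estimates Ago2's contribution. Similar mock titres would make baseline permissiveness a small concern, and the specific focus assay rules out counting Binjari as challenger.

But does Binjari pretreatment mean the same thing in both lines? Ago2 is central to mosquito antiviral RNA interference, so removing it may let Binjari accumulate to higher levels, and a normally harmless infection could become damaging. Matching live cells at challenge corrects for the first three days only. If infected knockouts die or stop growing during the next three, challenger titres will fall for lack of healthy producers. That would look like preserved exclusion, and I could wrongly call Ago2 dispensable. The mock wells cannot reveal this, and a positive RT-PCR cannot show whether extra Binjari is competing more strongly.

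I think this risk is substantial, though I cannot tell its size in these cells. I would add parallel Binjari-only and mock wells for live-cell counts at harvest, and make the RT-PCR quantitative at challenge. Then I would fit log titre against line, pretreatment and their interaction across three independent runs, averaging triplicates within each and choosing a meaningful margin beforehand, perhaps half a log.

Provided parental cells show clear exclusion, I would call Ago2 needed if the interaction shows a clear loss and knockout exclusion is within that margin of zero. A partial loss means it contributes. I would call it dispensable only if the interaction's confidence interval lies within the margin, with comparable Binjari loads and healthy knockouts at harvest. Persistent suppression in depleted or much more heavily infected knockouts gets scored as unresolved, since dividing titre by surviving cells would not repair that comparison.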